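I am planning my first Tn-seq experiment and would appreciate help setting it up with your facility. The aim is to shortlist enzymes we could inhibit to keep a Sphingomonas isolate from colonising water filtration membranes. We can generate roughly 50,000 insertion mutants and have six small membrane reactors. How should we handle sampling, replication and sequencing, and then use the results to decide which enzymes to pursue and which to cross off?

I would compare membrane-attached cells with planktonic cells from the same reactor, using all six reactors as biological replicates, then validate the hits individually. The main risk is a bottleneck, because if few cells found the biofilm, mutants vanish by chance.

1. Pool and freeze the library in single-use aliquots, and sequence it first. Your 50,000 mutants should give roughly ten insertions per gene. Check your delivery strategy's antibiotic marker, since Sphingomonas is usually streptomycin resistant.
2. Pilot with realistic feed water, membrane and flow. Aim for at least 100 founding cells per mutant, or 5 million attached cells, counted before much growth occurs.
3. Inoculate each reactor from a separately revived aliquot with at least 100 million cells. Collect each inoculum, then planktonic cells and the rinsed membrane at about 24 to 48 hours, giving 18 samples. If you can remove coupons, add an early attachment sample. Prefer crossflow, since dead-end filtration traps even nonadherent mutants.
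4. Extract all samples identically, using about 1 µg of DNA per library where possible. Request 5 to 10 million single-end reads of 75 to 100 bases each. Send the facility your transposon details and reference genome, and agree on junction enrichment and PhiX spiking beforehand.
5. Analyse with TRANSIT or a paired count model. Start with genes depleted at least fourfold on membranes, at a false discovery rate below 5%, across several insertions and reactors.
6. Prioritise 10 to 20 enzymes with accessible, assayable active sites. Test clean deletions, complementation and catalytically dead versions, since inhibitors block activity while leaving the protein present.

Do not cross off an enzyme just because its mutants colonise normally. Neighbours can supply secreted products, and redundant enzymes can mask a reaction that one inhibitor could block entirely. Essential or poorly covered genes are simply untested, so use CRISPRi for those. Even a knockout that depletes the product can mislead, because a paralogue making little of it may control colonisation. This does not hold everywhere, so check by searching your genome by protein similarity and testing each copy's mutant, even if its product level is normal. Drop a target when colonisation persists in pure culture despite measured, near-complete loss of activity from all its copies, singly and together.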